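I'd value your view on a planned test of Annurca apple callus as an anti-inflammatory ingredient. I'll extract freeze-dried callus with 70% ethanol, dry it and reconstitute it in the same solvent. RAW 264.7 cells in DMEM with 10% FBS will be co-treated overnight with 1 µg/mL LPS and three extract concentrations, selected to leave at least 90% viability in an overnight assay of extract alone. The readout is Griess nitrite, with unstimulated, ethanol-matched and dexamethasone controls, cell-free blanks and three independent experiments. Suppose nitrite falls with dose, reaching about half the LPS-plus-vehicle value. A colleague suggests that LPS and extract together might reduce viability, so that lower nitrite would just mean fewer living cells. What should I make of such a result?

For cell loss alone to halve nitrite, the combination would have to remove roughly half the producing cells early in the incubation. Your doses cost at most 10% viability over the same period, and any toxicity from LPS itself is shared by the vehicle comparator. Your colleague's explanation therefore needs strong synergistic killing, which nothing here suggests. A viability reading on the cells left after sampling would document this cheaply.

With dexamethasone working and the blanks clean, read the result as dose-dependent inhibition of LPS-induced nitric oxide output, reaching about 50%. That is reasonable preliminary evidence of anti-inflammatory activity in vitro and justifies measuring iNOS and cytokines next.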